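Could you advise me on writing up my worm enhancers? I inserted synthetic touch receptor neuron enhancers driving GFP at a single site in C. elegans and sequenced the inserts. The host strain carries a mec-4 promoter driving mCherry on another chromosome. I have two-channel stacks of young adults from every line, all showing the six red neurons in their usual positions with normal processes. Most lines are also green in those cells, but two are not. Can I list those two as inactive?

Yes, provided you limit the claim to young adults and your detection threshold. A dark line is ambiguous when the target neurons might have disappeared or changed identity, and it then needs an independent marker before anyone can judge the enhancer. Your mCherry label already supplies one. It does not depend on the test construct, and it shows normal touch neurons in the very animals that lack GFP. No antibody stain is needed.

Work from the stacks you have.

1. Outline each touch neuron in the red channel and measure green intensity inside the outline.
2. Subtract local background, avoiding autofluorescent gut granules, and apply one detection threshold to all lines imaged with the same settings.
3. Tabulate the animals examined and the animals with green touch neurons for each line.
4. Divide active lines by all tested lines for your success rate, counting the two dark lines as ordinary negatives.

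For those two, write, "No GFP was detected in mCherry-positive touch receptor neurons of young adults," and give the worm counts.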